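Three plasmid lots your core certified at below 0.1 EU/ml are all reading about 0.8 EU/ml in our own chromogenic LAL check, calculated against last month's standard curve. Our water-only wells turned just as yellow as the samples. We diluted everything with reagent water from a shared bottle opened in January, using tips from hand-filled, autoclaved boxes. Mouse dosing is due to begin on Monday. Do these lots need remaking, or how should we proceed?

Don't remake them on this evidence. Water-only wells as yellow as the samples point to assay background, and last month's curve cannot give a valid concentration for this run.

The likeliest source is the shared water, followed by the tips, since autoclaving does not reliably destroy endotoxin. Contaminated or deteriorated reagents, or overlong incubation, come next.

Repeat the assay before Monday:

- Use unopened LAL reagent water, certified endotoxin-free tips, tubes and plates, and freshly reconstituted reagents.
- Run fresh standards, blanks and an untouched aliquot of each lot in duplicate, timing the incubation exactly.
- Spike each lot with a mid-curve standard and look for 50 to 200% recovery. Keep dilutions low enough to detect 0.1 EU/ml in the stock.
- To locate the source, add blanks using old water with new tips, and new water with old tips.

If the controls pass and the lots meet specification, dose as planned. If the clean blanks still turn yellow, change the kit lot or send us aliquots for retesting. Only a lot that fails a valid assay needs cleanup or remaking.

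If the January water or those tips touched your dosing solutions, prepare them again from untouched stock with endotoxin-free saline.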